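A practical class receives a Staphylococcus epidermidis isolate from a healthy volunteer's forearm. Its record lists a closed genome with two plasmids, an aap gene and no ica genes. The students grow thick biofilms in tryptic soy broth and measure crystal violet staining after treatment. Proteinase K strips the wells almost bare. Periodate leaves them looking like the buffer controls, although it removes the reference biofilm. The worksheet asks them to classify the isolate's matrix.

**1. When would it be unsafe to call this pattern protein-dependent and independent of poly-N-acetylglucosamine (PNAG)?**

It is unsafe whenever the isolate might make PNAG. A film can need both components yet survive periodate, probably because oxidation leaves the polymer chain uncut. Removal of a reference film does not exclude this. Laboratories differ, with some finding no such resistance, so anyone typing possible producers should compare periodate with dispersin B, an enzyme that cleaves PNAG, on their own isolates.

**2. Does that concern apply to the forearm isolate?**

It does not. Staphylococci need the ica genes to synthesize PNAG, and this isolate has none. Because the genome is closed, they are not hiding in an assembly gap. There is no PNAG for periodate to miss, and no further digestion is needed.

**3. What belongs on the worksheet?**

Subtract the blank, then compute 100 × (1 − treated/control) for each reagent against its own buffer. With protease removal well beyond the scatter among replicates, classify the biofilm grown in this broth as protein-dependent and PNAG-independent.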